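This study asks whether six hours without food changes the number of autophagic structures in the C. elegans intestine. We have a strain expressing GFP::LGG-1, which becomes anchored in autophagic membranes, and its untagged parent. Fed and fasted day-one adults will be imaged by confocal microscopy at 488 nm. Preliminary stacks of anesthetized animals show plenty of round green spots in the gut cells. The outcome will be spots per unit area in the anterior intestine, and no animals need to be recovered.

Counts will be made in heat-fixed worms. Gut granules fluoresce at 488 nm, so a live count could score them as autophagic structures. Brief exposure to 95°C water nearly eliminates that fluorescence, while GFP anchored in autophagic membranes generally keeps its brightness and position.

1. We will divide tagged and untagged worms from each diet into a portion for fixation and a portion kept alive.
2. Worms for fixation will be rinsed in S medium and left in a minimal volume in a 1.7 ml polypropylene tube. They will receive no levamisole, which can cause artifacts during heating.
3. We will add about 1 ml of water preheated to 95°C, cool promptly, let the worms settle and return them to S medium. These details are starting points. A pilot spanning a few seconds to a minute will identify the shortest exposure that clears the granule signal.
4. Worms will be mounted on grooved 10% agar pads cut smaller than the coverslip and sealed with beeswax. Spares will be kept at 4°C with sodium azide.
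5. Live siblings in 3 mM levamisole will be imaged on the same day with identical acquisition and display settings.
6. For untagged worms on each diet, we will calculate (fixed − background)/(live − background) from mean intestinal intensities. It should be far below one. Because no fold reduction has been established, we will rely on our own value.
7. In tagged worms, we will compare the brightness and pattern of spots in granule-free regions, fixed against live. If either is poorly preserved, we will count live animals in those regions only.
8. Otherwise, we will count spots in fixed animals, blind to diet, with one threshold.

Diffuse cytoplasmic GFP will not be quantified after fixation, since soluble reporters survive poorly. Heat also rounds the lumen, so we will exclude it from the measured area.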